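Dear colleague,

A pharmacologist who knows that the drug Yoda1 dehydrates red cells within minutes in saline would expect much the same in culture medium. There it takes about six hours, probably because calcium is scarcer. Sampled on the saline schedule, a working drug looks useless.

A timetable carried over from favorable conditions can turn "not yet" into "never", which brings me to your plan.

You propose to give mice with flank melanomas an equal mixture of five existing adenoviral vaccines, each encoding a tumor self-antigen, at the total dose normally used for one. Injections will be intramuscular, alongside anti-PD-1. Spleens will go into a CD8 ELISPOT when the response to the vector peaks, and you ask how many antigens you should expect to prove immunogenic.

Possibly fewer than really are, because your timetable is borrowed too, and will miss whatever develops later. The vector response is your saline experiment, while a self-antigen at one fifth of the dose may resemble the drug in medium. The likeness lies in the timing alone.

With VSV vaccines, CD8 responses to a tumor self-antigen can grow from day 10 to day 30 after the last dose, when one would expect contraction. At a pooled dose, an early negative can become positive. The evidence is narrow, and adenovirus has its own kinetics, so check directly.

Add a cohort about 30 days after the last dose, with irrelevant-antigen controls matched for total dose and anti-PD-1 at both harvests. If counts are borderline but climbing, sample later still. Strike off no antigen until it has also failed a late test alone at full dose.

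With best wishes,
Your mentor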